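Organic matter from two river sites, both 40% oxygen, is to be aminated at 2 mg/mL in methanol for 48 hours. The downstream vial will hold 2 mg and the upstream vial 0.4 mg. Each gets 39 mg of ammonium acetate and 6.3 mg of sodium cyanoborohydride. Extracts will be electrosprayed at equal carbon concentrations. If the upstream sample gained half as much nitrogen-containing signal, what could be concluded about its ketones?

Model answer: The smaller sample will not simply give a more dilute spray, because carbon is matched before measurement.

However, a fixed addition to unequal amounts of material drives one reaction much harder than the other. That is no guarantee of more product, because many processes have a best intensity and deteriorate beyond it. In yeast, two strong nicks flanking a gene array can add fewer repeats than a strong and a weaker one, possibly because they hinder repair.

The upstream vial is the hard-driven case. It holds 0.01 mmol of oxygen against 0.05 downstream, so it receives about 50/10 equivalents of ammonium/hydride against 10/2. Its labeling will err low, and identical ketone contents could pass for a downstream enrichment. No difference between sites can be concluded.

In river organic matter, that rise in dose by itself roughly halves nitrogen-containing signal, almost to the level of a fivefold underdose. The cause is unknown. Repeat the upstream reaction at 10/2, using 7.7 mg of ammonium acetate and, 30 minutes later, 1.3 mg of cyanoborohydride. Include reagent-free controls, bracket the dose as material allows, and acidify in a fume hood because hydrogen cyanide can evolve. If more conversion is needed, extend both reactions to a week, at the price of recovering less carbon.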